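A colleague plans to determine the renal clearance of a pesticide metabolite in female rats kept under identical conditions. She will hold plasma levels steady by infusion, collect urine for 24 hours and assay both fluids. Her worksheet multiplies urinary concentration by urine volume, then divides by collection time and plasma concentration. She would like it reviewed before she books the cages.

A timed urine sample forms as the kidneys pass some mass of metabolite into a variable volume of water. The assay reports the ratio of the two, and multiplying by volume recovers the mass.

That multiplication deserves questioning when the aim is to pick a marker of dose. In uniformly housed rats given pesticide mixtures orally, it barely improves the dose fit for most polar metabolites and reportedly weakens it for the remaining analytes, so one would begin with concentration.

Her aim, though, is clearance, which is defined as excretion rate divided by plasma concentration. The formula is CL = (U × V)/(t × P). With urinary concentration U and plasma concentration P in ng/mL, volume V in mL and t equal to 1,440 minutes, it gives mL/min. Without V, the result would not be a clearance at all. Her steady infusion also justifies using one representative plasma level for the whole interval.

The worksheet is correct. She should book the cages and convert every sample to amount as planned.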